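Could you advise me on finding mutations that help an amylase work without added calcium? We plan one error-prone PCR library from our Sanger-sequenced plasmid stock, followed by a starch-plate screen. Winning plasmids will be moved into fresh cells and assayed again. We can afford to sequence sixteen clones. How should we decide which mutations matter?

Most people would worry about host mutations, but your fresh-cell retest covers that. I'd look at the fact that all your evidence will flow from one batch of material. Observations vulnerable to the same fault can concur and still mislead. Fly geneticists meet this when two ways of disabling a dispensable gene both sicken the animals, possibly because either method's side effects yield the same vague symptom.

Your observations are the winners, and their common vulnerability is the library's initial makeup. A simple tally would reward an inherited passenger and could bury the changes you want.

A variant that is barely present in the template can be dominant by the time you screen, possibly because of a cloning or amplification bottleneck. It can then sit harmlessly in every winner, however different they otherwise are, and your stock's sequence won't warn you. Keep some library back, and sequence four random clones selected only for the plasmid, plus twelve winners. Consider the overlap probable background. Build the remaining candidates and the shared change one at a time in a clonally purified, verified parent, and compare them without calcium.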